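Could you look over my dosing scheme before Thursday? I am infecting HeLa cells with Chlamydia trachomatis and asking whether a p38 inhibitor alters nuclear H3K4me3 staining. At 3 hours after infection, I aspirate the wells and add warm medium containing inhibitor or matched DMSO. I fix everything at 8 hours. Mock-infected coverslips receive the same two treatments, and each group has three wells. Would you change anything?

Your scheme is fine as it stands. Replacing medium becomes a concern when the readout is the histone hypermethylation that develops late in infection. Feeding at around 24 hours partly suppresses that signal at 48 hours, leaving less for a drug to reduce. Such experiments call for dosing into the existing medium and keeping untouched wells.

You fix at 8 hours, well before that phenotype develops, so there is no late buildup for your exchange to blunt. Go ahead as follows.

1. Prepare one batch of warm medium, split it, and add inhibitor or an equal amount of DMSO.
2. Exchange all wells at 3 hours, using the same volume and handling.
3. Fix and stain them together, and image with constant settings.
4. Measure H3K4me3 in each nucleus, excluding any bacterial DNA signal, and summarize by well.
5. Compare inhibitor with DMSO within the infected and mock groups, and repeat on separate days.

Include a bacterial stain to check that the infected groups carry similar loads. The refreshed DMSO wells are the right control for your question.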